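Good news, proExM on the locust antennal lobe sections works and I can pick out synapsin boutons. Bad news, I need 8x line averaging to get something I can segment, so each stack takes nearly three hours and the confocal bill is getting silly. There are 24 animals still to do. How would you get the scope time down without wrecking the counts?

I would brighten the samples with a second antibody round after digestion, and image much less volume.

Proteinase K can leave epitopes or primary fragments for fresh antibodies to bind, so restaining can substantially improve synapsin signal. After overnight digestion, wash in PBS and repeat your primary at its original concentration and duration. Wash, repeat the secondary for two days at 4°C, then wash and expand. This adds at least four days, but no scope time. The gain in locust is uncertain, so first compare once-stained, restained and no-primary gels from one brain at matched settings and depths.

Also use Alexa 488 or 568 rather than 647, and fresh AcX. Another option is a biotinylated secondary with fluorescent streptavidin applied after digestion. If the boutons are comfortably separated, you can also shrink the gels in dilute salt. Going from 4x to 3x makes the label about 2.4 times as concentrated, though you must remeasure the expansion factor.

If you need bouton density, take perhaps four to six small, systematically placed stacks per animal, each 10 to 15 µm across in original tissue dimensions. Use a counting frame with exclusion edges, and get lobe volume from a quick overview if you need totals. Subsample an existing stack to see how little gives a stable estimate, since variation between animals usually matters most.

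Next, check for oversampling, because counting boutons rarely needs the full resolution. At fourfold expansion, try 0.2 to 0.25 µm pixels and 0.8 to 1 µm steps as measured in the gel. Doubling pixel size and step gives about an eightfold saving at the same dwell time. Open the pinhole to about 1.5 Airy units, use bidirectional scanning with the phase corrected, and raise the laser as far as bleaching allows. Then try 2x averaging with a small 3D Gaussian blur before segmentation. Faster scanning alone won't help, as you are short of photons.

Before committing, image the same small regions in two or three animals with both settings, alternating the order to allow for bleaching. Compare individual objects blind, particularly faint or crowded ones and in your dimmest sample. I would accept counts within about 5 to 10%, provided the error is similar across groups and well below the effect you expect. Then fix the staining and imaging protocol for all 24. Half an hour per animal is a reasonable target, and if you can't approach it, try a spinning disk with a water objective.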